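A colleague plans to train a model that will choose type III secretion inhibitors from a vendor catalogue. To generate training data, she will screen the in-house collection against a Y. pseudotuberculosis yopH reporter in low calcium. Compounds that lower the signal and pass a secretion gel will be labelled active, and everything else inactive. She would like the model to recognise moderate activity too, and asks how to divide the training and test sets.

The labels need attention before the split does. Every active will have had its effect on secretion measured, while almost none of the inactives will. This reporter is known to overlook compounds that reduce secretion by a third to a half. The model would therefore be taught to reject some of the chemistry she wants, and a test set labelled the same way would reward the mistake.

She should generate the labels with a secreted YopM–β-lactamase fusion across the entire collection. After low-calcium pregrowth at 26 °C, 25 µl cultures receive 50 µM compound or DMSO and spend two hours at 37 °C. Following a five-minute spin, 10 µl of supernatant is combined with 10 µl of 500 µg/ml nitrocefin and read at 490 nm half an hour later. Replicate variation sets the threshold. An active must also be nontoxic, spare β-lactamase, and hold up on gels covering several secreted proteins.

I recommend postponing training until both classes rest on secretion measurements.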